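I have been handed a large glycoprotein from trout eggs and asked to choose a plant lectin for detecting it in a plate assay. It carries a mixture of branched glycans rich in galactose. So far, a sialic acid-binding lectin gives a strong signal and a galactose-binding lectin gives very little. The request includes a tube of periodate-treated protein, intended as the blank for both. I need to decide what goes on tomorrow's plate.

Each signal arises from sugars that a lectin can both recognize and reach. Periodate may change both properties. It attacks vicinal diols, but residues such as 3-substituted galactose have none and may become more accessible as their outer neighbors are damaged. That tube therefore cannot be my blank.

I need two predictions. The strong signal from terminal sialic acid will probably drop. The weak galactose signal could climb, since plenty of that sugar is present. Unmasking is only a plausible mechanism, so I must measure the direction for this protein.

I will compare native, mock-treated and PNGase F-digested samples with a periodate titration, probing coated wells with several labeled lectins. Digestion is partial too, as it leaves O-glycans, and it need not mimic oxidation.

If a signal climbs, I will check that the other lectins do not all climb with it, and that an oxidized nonbinding glycoprotein stays negative. I will also reduce the aldehydes and try competing galactose. Persistent binding alone will not tell me that a lectin is ignoring sugars.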